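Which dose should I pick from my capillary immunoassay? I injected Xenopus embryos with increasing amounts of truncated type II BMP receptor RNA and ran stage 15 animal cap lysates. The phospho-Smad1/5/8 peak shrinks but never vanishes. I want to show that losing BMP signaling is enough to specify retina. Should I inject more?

Run phospho-Smad2 first. This receptor can suppress Activin/Nodal signaling while only partly blocking BMP, and losing both promotes retina, confounding your claim.

Titrate downward, dividing each loading-normalized phospho-Smad peak by its control value. Take the strongest BMP inhibition that leaves phospho-Smad2 within control variation. There may be no such dose, in which case switch reagents or report dual inhibition. Labs report mixed results, so verify this in your clutches.

Outside frog caps, compare retina formation with and without Activin/Nodal inhibition, since sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.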